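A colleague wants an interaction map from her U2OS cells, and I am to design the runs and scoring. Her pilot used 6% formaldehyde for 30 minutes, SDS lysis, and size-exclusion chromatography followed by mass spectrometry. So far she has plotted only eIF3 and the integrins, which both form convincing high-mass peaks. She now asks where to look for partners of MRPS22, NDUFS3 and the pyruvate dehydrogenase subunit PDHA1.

All three targets lie in or face the mitochondrial matrix, and neither of her plots speaks for that compartment. SDS strips away whatever formaldehyde has not tied on, and a strong dose does not ensure enough ties everywhere. I expect MRPS22, from the small mitoribosomal subunit, and NDUFS3, from Complex I, to emerge late at roughly their own masses. PDHA1 I can only call at risk, since the pattern is known from very few complexes under one condition, and sparse linking is an inference.

My plan depends chiefly on the first item.

1. I will verify fixation where her targets live, by plotting their known partners from the pilot and including them in immunoblots of a formaldehyde series. For the cytosol, I want the bulk of tubulin larger than a dimer while GAPDH largely stays within tetramer size.
2. New samples will go into 4% SDS at 37 °C at most, then through a 1,000 Å column in 0.2% SDS, covering roughly 8 kDa to 2 MDa. Standards get the same buffer, since unfolding shifts elution. Only collected fractions get heated to 95 °C to undo the links.
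3. I will express each peak's apparent mass as a multiple of its monomer mass. Multiples near one across known partners suggest that the complex came apart. Anything around two or below, or in the void, is barred from the map.
4. I will score complexes by median pairwise Pearson correlation and then look at where they peak. Otherwise MRPS22 could acquire false partners that simply weigh about the same.
5. I will separate an unfixed extract natively. If her complexes appear whole only there, inadequate crosslinking is the likely reason, and that run will supply their candidate partners.

She could explore other fixative concentrations or NHS-diazirine chemistry, though neither is an established rescue. Fixing isolated mitochondria would need these checks afresh.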